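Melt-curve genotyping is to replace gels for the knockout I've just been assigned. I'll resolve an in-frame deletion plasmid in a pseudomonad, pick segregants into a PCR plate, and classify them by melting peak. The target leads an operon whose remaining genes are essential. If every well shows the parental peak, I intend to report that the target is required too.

Melting peaks only tell me which alleles I recovered. Ahead of essential genes, a dispensable gene can refuse an in-frame deletion while tolerating a co-oriented cassette. Support is informal experience at one P. aeruginosa locus, but I'll plan for it here.

I'll also build a forward-facing aacC1 replacement, resolve both designs without gentamicin, and genotype about 50 segregants apiece. Any in-frame mutant gets used after a downstream expression check. Without one, I'll withhold the essentiality call, try the retained cassette, and complement with only my target.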